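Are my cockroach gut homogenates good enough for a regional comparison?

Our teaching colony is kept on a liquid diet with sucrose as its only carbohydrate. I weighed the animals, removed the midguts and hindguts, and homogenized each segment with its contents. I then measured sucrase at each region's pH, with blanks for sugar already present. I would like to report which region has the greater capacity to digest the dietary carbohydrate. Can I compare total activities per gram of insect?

A hasty correction that excluded the gut wall would understate capacity by discarding enzymes that really do meet this food. Separating contents from tissue matters for solids such as wood, which the peritrophic membrane holds away from midgut epithelial enzymes. Your animals swallow dissolved sucrose, which crosses that membrane and reaches the epithelial surface.

Go ahead with your homogenates. Multiply each blank-corrected rate by extract volume over assayed volume, divide by body mass, and compare regions within animals. Describe the result as capacity, since actual digestion also depends on retention time.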